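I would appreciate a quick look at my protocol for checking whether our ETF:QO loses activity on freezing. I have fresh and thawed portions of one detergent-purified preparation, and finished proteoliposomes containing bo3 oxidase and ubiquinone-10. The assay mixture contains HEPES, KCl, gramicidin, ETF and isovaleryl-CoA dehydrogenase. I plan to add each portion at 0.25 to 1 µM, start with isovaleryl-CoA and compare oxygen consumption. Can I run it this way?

Yes, add the enzyme directly as planned. Adding ETF:QO to finished vesicles becomes a concern when they must hold a proton gradient to make ATP. Concentrations from around 0.5 µM can then compromise coupling, and the enzyme should go in with the oxidase and ATP synthase before detergent removal. Your mixture contains gramicidin, so the gradient is already collapsed. You are measuring electron transfer, which direct addition supports.

Use one batch of vesicles throughout, and match the protein concentration and detergent content of the two portions. For each run, mix vesicles, soluble enzymes and ETF:QO, wait for a steady trace, and add isovaleryl-CoA. Take the initial slope and subtract the slope of a blank lacking ETF:QO. Alternate fresh and thawed samples so that electrode drift affects both equally.

Plot the corrected rate against ETF:QO concentration and compare the portions where the plots are linear. If they flatten, another component is limiting and you should use less ETF:QO. The thawed slope divided by the fresh slope gives the fraction of activity retained.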